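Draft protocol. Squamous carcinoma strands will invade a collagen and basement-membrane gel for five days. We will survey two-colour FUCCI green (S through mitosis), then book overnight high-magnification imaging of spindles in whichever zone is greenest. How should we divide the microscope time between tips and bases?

Comments. The booking rests on a composite class, and one subgroup can obscure another's behaviour. In stress experiments, "cycling" cells include some that retreat into rest and survive, disguising how vulnerable the others are. Here, abundant S cells could draw you to the base while spindles form ahead.

Invading cells can replicate rearward and travel forward in G2, so leaders may divide most despite minimal EdU labelling. Results differ among labs, and your model needs its own check.

1. In a pilot, stain for EdU, cyclin B1 and phospho-histone H3. G2 cells have cytoplasmic cyclin B1 without phospho-histone H3.
2. See whether G2/S increases tipward.
3. Film both zones once, then allocate time by observed divisions.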